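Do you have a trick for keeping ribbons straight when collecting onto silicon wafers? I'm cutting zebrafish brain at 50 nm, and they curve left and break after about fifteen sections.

Retrim the block so that its leading and trailing edges are exactly parallel. A consistent curve usually means each section is slightly wedge shaped, and the bend then pulls the joints open. The inside of the curve corresponds to the side where the face is shorter in the cutting direction. Use a diamond trimming knife if you can, cutting both edges without rotating the block and finishing with passes of about 100 nm. Aim for a face around 0.5 to 1 mm wide and shorter than it is wide, with its lower edge parallel to the knife.

For the breaking, the trick is glue. Dilute contact cement roughly one to one with xylene, dab a very thin coat on the leading and trailing sides, and let it dry for about half an hour. Keep it off the face and discard the first few sections.

If the face is parallel but the ribbon still curves, suspect uneven compression. Move to a fresh stretch of knife and cut ten sections. If they run straight, the edge was dull or dirty. If not, check whether there is tissue on one side and bare resin on the other, and retrim to even margins. Cutting at about 0.6 to 1 mm per second with a 35 degree knife helps, as does an ioniser.

Glow discharge the wafer for 30 to 60 seconds just before use, since a hydrophobic surface makes the meniscus jump and snap ribbons. Submerge it at a shallow angle before cutting, guide the ribbon's end to the waterline with an eyelash, and draw the water down slowly with a syringe.

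If long ribbons still misbehave, detach them deliberately every ten to twelve sections and lay them in parallel rows, photographing the wafer to record their order.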